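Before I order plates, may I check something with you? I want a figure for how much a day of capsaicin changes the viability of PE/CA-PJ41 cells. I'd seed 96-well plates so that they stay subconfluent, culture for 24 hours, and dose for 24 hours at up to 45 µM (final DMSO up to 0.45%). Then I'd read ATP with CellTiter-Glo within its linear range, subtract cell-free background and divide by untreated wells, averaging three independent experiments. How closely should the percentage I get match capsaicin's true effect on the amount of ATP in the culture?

The first thing I see is that dosed wells get both capsaicin and DMSO, while the reference wells get neither, so any solvent effect will be credited to capsaicin. How big could that be? Most established carcinoma lines tolerate 0.45% DMSO for 24 hours with little change, and my rough expectation is an ATP loss of zero to five percent, less at lower doses if the solvent falls with them. If capsaicin truly left 70% of the ATP and DMSO left 97%, you would read about 68%. Seriously distorting the result would take a solvent loss of around 10 to 20%, which is more typical of higher concentrations or longer exposures.

Next I wonder whether capsaicin could change the light output without changing ATP. It would have to inhibit luciferase or absorb its emission at about 22 µM, after the equal volume of reagent is added. Capsaicin doesn't absorb appreciably in the visible range, and I have no particular reason to expect meaningful inhibition of this robust enzyme formulation. Its phenolic reducing activity, which might matter with a redox dye, has little bearing here.

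I also consider that capsaicin might lower ATP per cell through mitochondrial effects, without killing anything. That would matter for a claim about cell death, but you are asking about ATP in the culture, so it is part of the effect you want.

I'd therefore expect your percentage to match the true effect closely, within roughly five to ten percentage points including ordinary assay scatter, with perhaps a slight overstatement of inhibition at the top dose. Go ahead and order opaque white plates. A few 0.45% DMSO wells would be worth including in case capsaicin's effect proves to be only a few percent, and I'd report the result as ATP-based viability.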